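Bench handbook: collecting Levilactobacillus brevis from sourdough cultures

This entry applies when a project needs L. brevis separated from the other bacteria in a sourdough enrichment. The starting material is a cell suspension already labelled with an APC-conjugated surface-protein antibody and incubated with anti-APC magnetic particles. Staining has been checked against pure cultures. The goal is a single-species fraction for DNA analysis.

1. Wash the bead-bound cells and remove the supernatant completely, as residual serum suppresses trypsin activity.
2. Hold them in 0.25% trypsin-EDTA at 37 °C for 15 minutes. Other species may be stuck to the target, which neither antibody specificity nor column rinsing remedies. Trypsin can loosen them while leaving label and capture intact.
3. Only then run the column, so that freed bacteria wash through.
4. On first use, include an undigested control and plate and sequence both eluates, because this antigen is unvalidated. Reduce the incubation if fewer target cells return.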